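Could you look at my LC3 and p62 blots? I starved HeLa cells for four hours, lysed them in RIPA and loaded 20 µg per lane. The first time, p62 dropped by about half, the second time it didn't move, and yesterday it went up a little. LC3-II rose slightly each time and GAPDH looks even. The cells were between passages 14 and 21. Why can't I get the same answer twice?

My best bet is that four hours is an awkward time point. Starvation degrades p62 early but also induces its transcription, so levels can rebound by then, and small culture differences tip the balance. Your modest LC3-II rise fits autophagy, but cannot establish flux alone.

- Timing is the first thing to test. Harvest at 0, 1, 2 and 4 hours, with and without 100 nM bafilomycin A1 for the final two hours (throughout for the one hour point), including fed controls.
- Starting conditions may vary. Use 60 to 70% confluent cells, refeed two hours beforehand, and wash twice before adding warm EBSS. This probably matters more than your passage range.
- RIPA can leave aggregated p62 in the pellet. Lyse directly in hot 2% SDS buffer and sonicate, and blot any saved pellets to check.

An early dip followed by recovery points to resynthesis, which p62 qPCR can support. If bafilomycin adds more LC3-II in starved cells than in fed cells, starvation is increasing flux, whatever p62 does at four hours.

Run three independent experiments using 15% gels and 0.2 µm PVDF, and normalize to total protein, since GAPDH may be saturated at 20 µg. If p62 stays erratic, rely on LC3-II flux or an mCherry-GFP-LC3 reporter.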